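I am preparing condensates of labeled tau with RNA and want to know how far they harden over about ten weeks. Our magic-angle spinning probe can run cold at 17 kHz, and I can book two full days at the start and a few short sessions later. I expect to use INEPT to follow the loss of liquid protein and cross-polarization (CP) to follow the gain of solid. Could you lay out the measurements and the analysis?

The most important choice is to model the two signals independently, leaving INEPT free to go up. Droplets of a FUS fragment give stronger, narrower INEPT peaks after weeks than when fresh, even though solid has collected. Treating INEPT as the liquid remaining would understate their aging. The picture varies from lab to lab, and tau with RNA may behave differently, so use this series to find out.

1. Freeze an aliquot of the starting material. Pack the rotor, weigh it and note the time.

2. Begin both experiments immediately and repeat them through 48 hours. Measuring at 278 K and 17 kHz works for FUS and is a reasonable starting point. With FUS, CP can be halfway to its two-day value in about four hours.

3. Return around days 37 and 73, keeping the rotor at room temperature in between. Reuse the same settings and intensity reference, and reweigh it to detect drying.

4. Integrate the peaks, since a narrower line is taller even at constant area. Budget roughly 10% session uncertainty for CP, and estimate it for INEPT by repeating the setup and measurement.

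5. Fit each series with its own parameters. Let CP start above zero, avoid projecting the first two days forward, and do not convert uncalibrated intensities into percentages of protein.

6. Compare fresh, two-day and five-week INEPT. If there is no increase beyond your error, simply fit the trend you have.

7. If there is one, complete the series, then run the rotor contents and the frozen aliquot on a peptide-resolving gel. Slow cleavage could release small mobile pieces, and a side tube cannot tell you what happened inside the rotor.

If you see new fragments, regard the increase as possible degradation and repeat under sterile conditions with protease inhibitors. If tau is intact and the weight has held, report the increase as part of your sample's aging, leave its cause open, and describe hardening from the CP curve.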